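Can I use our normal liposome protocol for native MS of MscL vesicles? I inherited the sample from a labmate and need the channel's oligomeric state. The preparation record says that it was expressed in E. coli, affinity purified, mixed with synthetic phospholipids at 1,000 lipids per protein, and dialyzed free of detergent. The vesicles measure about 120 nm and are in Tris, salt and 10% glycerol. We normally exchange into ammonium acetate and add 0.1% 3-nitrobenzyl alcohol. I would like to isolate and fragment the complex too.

Yes, your normal protocol fits. The deciding detail is the reconstitution at 1,000 lipids per protein. Each channel has a large amount of bilayer to escape from, and that is the job a strong supercharger is there to do.

You would reconsider if someone gave you vesicles made from the E. coli membranes themselves. With around 30–50 lipids per protein, those are packed tightly enough to aggregate and should release complexes with gentler charging. Including 5% (v/v) ordinary glycerol then helps both release and spray endurance. Your channel left that crowded environment when it was purified, so go ahead as follows.

1. Replace the storage buffer with your usual ammonium acetate solution by dialysis or a desalting column. Be thorough, because leftover salt broadens peaks. Let the glycerol go with it.
2. Measure the size again to confirm that handling has not fused or clumped the liposomes.
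3. Bring a fresh aliquot to 0.1% 3-nitrobenzyl alcohol and mix it gently but completely.
4. Establish nanospray with your regular emitters. Use matching apertures and a fixed distance from the inlet, because the droplets you start with influence the charge you get.
5. Leave the collision cell at a low setting and turn up the source activation in small increments. Stop once the channel peaks are clear, since too much energy can knock off subunits and mislead you about the oligomer.
6. Deconvolute the charge series and divide by the mass of your construct, including its tag and allowing for attached lipids.
7. Select a single charge state and dissociate it. Check that the departing subunit and the remaining complex together match the precursor in both mass and charge.
8. Collect backbone fragments to confirm identity, using electron capture with collisional activation if you have it, and average until the fragment peaks are clear enough to assign.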